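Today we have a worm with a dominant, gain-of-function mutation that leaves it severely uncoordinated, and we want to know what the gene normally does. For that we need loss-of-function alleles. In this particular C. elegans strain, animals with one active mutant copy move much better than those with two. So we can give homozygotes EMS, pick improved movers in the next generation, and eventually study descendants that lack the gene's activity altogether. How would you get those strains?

Most of you would reach for late L4s or young adults, as you did in your recessive screens. You might well find movers. But with adult parents, expect many, perhaps most, to give you no improved offspring.

Why? EMS ethylates guanine, and that guanine need not mispair the first time it is copied. If it waits until the embryo is dividing, only some cells get the mutation. Your worm moves, but its germline may hold nothing useful. So treat at L2, and let those divisions take place in the parent.

First, bleach the stock, hatch the eggs overnight without food, and feed the arrested larvae. Wild type is L2 roughly 16 to 24 hours later at 20°C. Our mutant may lag, so watch a spare plate for the first molt, when pumping stops. You want animals about a third of adult length, with no vulval crescent.

Second, give the EMS and distribute the parents over many plates. Are you worried about floods of identical siblings? Delayed fixation usually keeps those families to a few animals.

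Third, search throughout the laying period. Single several movers from each positive plate, because some will be sterile, but call only one line per plate independent.

Fourth, score their progeny. Provided the homozygotes survive and move, about three-quarters should be improved, and occasionally all will be. If none are, you probably picked a mosaic.

Fifth, divide transmitting candidates by fertile candidates. If that fraction is low, treat earlier. Do check, because the evidence is slender, mosaicism is an inference, and the cost of using L4s is less certain than that of using adults. Judge each stage by independent heritable lines per parent.

Now you can isolate homozygotes, confirm that the new changes disrupt your gene, and ask what its loss does.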